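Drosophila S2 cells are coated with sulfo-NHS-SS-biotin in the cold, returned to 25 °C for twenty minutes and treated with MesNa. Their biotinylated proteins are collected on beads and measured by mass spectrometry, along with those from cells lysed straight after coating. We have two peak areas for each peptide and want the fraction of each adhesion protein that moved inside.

Simply dividing the areas overstates uptake, proportionally most for the slowest proteins.

Start with T units of label. A fraction f enters, leaving T(1 − f) outside, of which a fraction r escapes reduction. Beads collect both pools, giving S = T[f + r(1 − f)]. The surface share is therefore r(1 − f)/[f + r(1 − f)]. With f = 0.04, that is about a third when r = 0.02, but about 2% when r = 0.001. Residuals can differ this much between labs, so measure yours.

A stripped sample that was never warmed has f = 0 and gives B = Tr. Hence S − B = Tf(1 − r), and f = (S − B)/(T − B).

When B approaches S, the difference is unreliable, so shrink r physically. After stripping and quenching, cover intact cells with cold free streptavidin at 25–50 µg/mL for 30 minutes. Wash five times before lysing, since carryover would hide internal label. Treat the control identically and subtract it for every peptide.

This masking has limited support, so check that your fly cells lose background staining and retain internal staining.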